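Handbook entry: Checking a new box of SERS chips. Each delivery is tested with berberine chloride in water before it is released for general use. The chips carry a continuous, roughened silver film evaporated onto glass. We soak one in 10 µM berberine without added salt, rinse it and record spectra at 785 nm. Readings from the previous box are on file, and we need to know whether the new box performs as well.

Keep the usual 10 µM. Concentration needs special care when berberine itself aggregates a silver colloid. With hydroxylamine-reduced silver, the signal is then absent at 0.1 µM, peaks near 1 µM and is several times weaker at 10-100 µM. The strength of the extinction band near 700 nm guides that choice better than monolayer estimates or visible aggregation. Our chips carry a continuous film, so there are no suspended particles for berberine to assemble.

1. Soak several chips for the same time as before, because uptake can depend on time.
2. Rinse them identically, since rinsing removes some adsorbed material.
3. Match the earlier laser power, objective and exposure, so that intensities are comparable.
4. Measure several spots per chip, because films vary across their surface.
5. Run a chip soaked in water, to reveal contaminant bands.
6. Compare the mean baseline-corrected area at 1242-1308 cm⁻¹ with the filed value, and release the box if it agrees within normal chip variation.

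A consistently low reading with sound instrument alignment can be attributed to the chips.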